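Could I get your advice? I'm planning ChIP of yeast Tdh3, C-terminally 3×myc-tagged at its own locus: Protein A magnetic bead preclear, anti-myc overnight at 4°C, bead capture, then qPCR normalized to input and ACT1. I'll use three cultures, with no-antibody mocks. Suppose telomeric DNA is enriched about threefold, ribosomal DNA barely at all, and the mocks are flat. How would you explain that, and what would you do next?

I'd read that as Tdh3 associating preferentially with telomeric chromatin, plausibly through the Sir2 silencing machinery. Threefold is modest, but reasonable for a protein that probably contacts DNA indirectly, provided your three cultures agree. The flat mocks argue against sticky beads, and ACT1 normalization accounts for general background from such an abundant enzyme.

Could the tag be disturbing its silencing function? Three myc copies add only about 4 to 5 kDa, and expression is from the native promoter. A damaged protein would also be much more likely to lose an association than to acquire a preference for telomeres, so I wouldn't discount your signal on that account. At the rDNA, I'd simply report little detectable association.

Next I'd repeat the ChIP in a sir2 deletion, with an untagged strain as the usual baseline, and use primers stepping inward from the telomere. If enrichment fades with distance and disappears without Sir2 while Tdh3 levels hold steady, that would support recruitment by silent chromatin.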